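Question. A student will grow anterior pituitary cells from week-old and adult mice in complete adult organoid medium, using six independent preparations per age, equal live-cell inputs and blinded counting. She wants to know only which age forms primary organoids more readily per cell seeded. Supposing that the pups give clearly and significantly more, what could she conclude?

Model answer. Wishful counting is the obvious concern, but blinding disposes of it.

The design does expose two kinds of cell to a setting tailored to one, which can penalise them unequally. Gene-finding programs behave similarly when, for unknown reasons, a shared length of DNA around their training genes hurts one and spares another. To produce a false winner, though, such a penalty must fall on the loser.

Here it falls on the pups. Adult medium suppresses their organoid formation, while a reduced medium with RSPO1, EGF, p38 inhibitor and cholera toxin greatly improves it without detectably altering adult yield. They would therefore have won despite a handicap, and lifting it would widen their lead.

Because she asks only about direction, she needs no further medium. She can conclude that neonatal cells form primary organoids more readily per cell seeded, and report the comparison as planned.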